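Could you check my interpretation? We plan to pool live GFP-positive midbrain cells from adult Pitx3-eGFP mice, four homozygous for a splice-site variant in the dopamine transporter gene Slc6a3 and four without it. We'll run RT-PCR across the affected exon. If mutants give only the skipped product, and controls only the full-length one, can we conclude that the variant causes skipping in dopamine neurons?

You are naming a pool after one marker, which ordinarily risks crediting the target with RNA from whatever else carries it. Pitx3-eGFP does include transporter-poor neurons, about half of them non-dopaminergic, and they can go from a tenth of labelled cells to a majority after sorting. A whole-transcriptome reference would therefore need a second identifier and a comparison with tissue.

To mislead you, though, those cells must supply the molecule being measured, or dilute it when its abundance is the question. You are asking which form of Slc6a3 is made. The non-dopaminergic cells supply almost none, so they may weaken your band but cannot change its size.

Sort on GFP and run the PCR as planned. That result would support skipping in transporter-expressing dopamine neurons.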